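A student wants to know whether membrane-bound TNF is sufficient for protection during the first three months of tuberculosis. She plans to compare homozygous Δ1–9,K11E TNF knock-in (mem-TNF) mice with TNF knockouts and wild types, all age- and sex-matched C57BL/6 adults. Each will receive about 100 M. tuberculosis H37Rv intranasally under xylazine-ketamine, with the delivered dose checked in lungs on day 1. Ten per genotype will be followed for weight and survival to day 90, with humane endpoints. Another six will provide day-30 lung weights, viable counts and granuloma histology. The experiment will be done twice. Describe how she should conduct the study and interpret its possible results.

Her interpretation depends on where the TNF ends up, so it helps to follow it. The knock-in is transcribed from the native locus, and its product reaches the cell surface as a trimer. Normally ADAM17 then releases it, but the deletion removes the main cleavage site and K11E disables the alternative one. The protein therefore signals to touching cells until it is internalised and degraded.

Could enough escape to explain protection? A deletion alone can leave residual shedding, but this combined allele was designed to close that route, and homozygotes have no normal copy. Traces might leave on vesicles or dying cells, although that material would be largely membrane-anchored. To mislead her, free TNF would have to reach sustained, active concentrations in lesions despite both mutations, which is unlikely. Assaying clarified supernatants from stimulated macrophages is a reasonable colony check, but the design does not depend on new evidence here.

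The more practical loss is of animals before measurement. Knockouts often deteriorate around weeks four to six, so some may reach humane endpoints before day 30. She should collect their lungs when they are euthanised and report those times, since sampling only survivors would understate their disease.

She can proceed as planned under containment level 3, infecting all genotypes from one suspension, using additional mice for day-1 counts and assigning the same lobes to culture and histology throughout. I would expect knockouts to waste and die with heavy, necrotic lungs and much higher counts, while most mem-TNF mice survive to day 90 with day-30 burdens near wild type and recognisable granulomas. That would show membrane TNF is sufficient for early protection. An intermediate result would indicate partial sufficiency, while a knockout-like result would indicate that this membrane form is inadequate alone. Survival to day 90 would not establish normal late bacterial control or lifelong protection.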